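Dear student,

An immunologist would naturally assume that knocking down the trafficking protein Sec22b just blocks deliveries from the endoplasmic reticulum. Yet a class of endosomes that supports antigen presentation can nearly vanish too, possibly through misrouting. The intended route may be blamed for both losses.

Similarly, microbiologists replace tyrosines in a bacterial kinase's tail with phenylalanine to prevent phosphorylation. The swap probably also breaks a contact between subunits, and the mutant can act as though phosphorylated. Both tools take away more than their users ordered.

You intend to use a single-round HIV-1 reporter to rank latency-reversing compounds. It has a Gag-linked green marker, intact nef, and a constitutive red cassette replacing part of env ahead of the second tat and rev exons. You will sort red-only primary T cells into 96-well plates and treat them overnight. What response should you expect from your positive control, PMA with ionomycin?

Your tool also contains a replacement assumed to cost just one function, although anything sharing that region may suffer. Envelope is the planned casualty. The counterpart of those endosomes and that contact is Tat and Rev expression, which can collapse when their intron carries a promoter cassette. Cells then look latent and may barely respond to your control, while useful compounds look ineffective. A strong cocktail containing a histone deacetylase inhibitor can overcome the shortage, so its success would validate nothing.

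Not every lab sees this. Check tat/rev RNA against the parent construct, and test whether supplying Tat raises the active fraction. For ranking compounds, use a reporter with the cassette downstream of the second exons, even without Nef. Compare the two at matched total infection, because a larger inoculum itself reduces latency.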